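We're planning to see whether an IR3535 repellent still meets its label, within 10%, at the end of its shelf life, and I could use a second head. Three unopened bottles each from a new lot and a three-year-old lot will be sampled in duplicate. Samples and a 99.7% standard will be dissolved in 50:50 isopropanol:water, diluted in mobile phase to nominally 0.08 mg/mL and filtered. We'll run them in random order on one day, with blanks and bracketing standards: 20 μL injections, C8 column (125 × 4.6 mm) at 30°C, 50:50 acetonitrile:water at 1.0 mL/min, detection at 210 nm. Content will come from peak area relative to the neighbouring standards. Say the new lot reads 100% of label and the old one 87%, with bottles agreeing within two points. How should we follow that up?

Your standard lacks the formulation ingredients, so I'd first consider whether the matrix biases the comparison. The new lot reading 100% argues against a substantial general bias, and a co-eluting degradation product would make the old lot read high. Ageing could reduce extraction, but recovery would have to fall by over 3% just to bring the true content up to 90%, and by 13% to explain the whole gap. That is unlikely for such a soluble compound if the preparations disperse fully. Your randomisation and bracketing already cover drift.

The difference that doesn't cancel is manufacturing history, since the new lot is not the old lot's starting point. A release value a few points low would change how much loss you attribute to ageing, although it would not rescue an 87% result against the label.

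I'd treat this as a real failure of that lot at three years, most likely from ester hydrolysis if the product is water-based. Open an out-of-specification investigation, check the calculations and any density conversion, and confirm with retained bottles and a spike recovery. Pull the lot's release assay, formula and storage records, and compare pH and fill weights. Then look for the free acid of IR3535, which should elute earlier and may need a weaker, acidified mobile phase to separate it from the solvent front. Finding roughly the missing molar amount would confirm hydrolysis. Finally, test other lots at intermediate ages and follow them over time to set a supportable expiry or guide better pH control.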